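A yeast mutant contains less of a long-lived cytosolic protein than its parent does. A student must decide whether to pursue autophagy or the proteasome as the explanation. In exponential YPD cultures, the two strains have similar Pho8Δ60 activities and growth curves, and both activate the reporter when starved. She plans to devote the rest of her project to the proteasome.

**1. Do these data justify setting autophagy aside?**

No. Growth dilutes activated Pho8Δ60, leaving a signal above background of about flux × doubling time / ln 2. In YPD that is only around two hours of flux, so modest induction can disappear into background. Similar growth curves do not restore the difference, and starved controls avoid dilution because they scarcely divide.

**2. What should she do before choosing?**

She should bring at least three log-phase cultures per strain to OD600 0.3, preferably including synthetic medium, and halt division with fresh 200 mM hydroxyurea. She should then measure activity per protein at zero, four and eight hours, alongside untreated portions. OD readings check that growth slows, and a Sch9 phospho-Thr737 blot checks that TORC1 stays active.

**3. How should the outcome guide her project?**

A rise confined to the mutant keeps autophagy in contention. No rise is stronger evidence against induction, while a rise in the parent signals confounding drug stress. Because support comes from just one Atg13 allele, she should confirm a positive by finding autophagic bodies in untreated pep4Δ mutant cells.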